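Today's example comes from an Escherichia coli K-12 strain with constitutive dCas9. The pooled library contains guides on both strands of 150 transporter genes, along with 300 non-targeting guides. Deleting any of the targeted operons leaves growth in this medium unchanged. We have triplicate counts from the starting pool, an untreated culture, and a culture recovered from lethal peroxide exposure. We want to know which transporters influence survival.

These counts arise because each cell carries a guide that lowers expression of its target, and that guide becomes more or less common as the cell multiplies or dies. Guides pairing with the coding strand block transcription strongly. Those pairing with the template strand usually reduce it only a little.

Sometimes that little matters. Ribosomal genes are so sensitive to dosage that their strong guides vanish before treatment, while their weak guides persist and can increase stress tolerance. For such genes, we would score template-strand guides separately as partial loss-of-function alleles.

Now look at our targets. Cells grow normally even when these operons are deleted. Strong guides should therefore remain in the pool, and we have no lost essential genes to recover. The ordinary analysis with coding-strand guides is right.

First, label the guides by strand and set the template-strand guides aside, since averaging them in would dilute the effects. Use the non-targeting guides as your null.

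Second, divide each count by its sample total. Calculate baseline fitness as log2(untreated/starting), which should sit near the control value, and stress response as log2(peroxide/untreated).

Third, plot replicate agreement against untreated counts, and put your cutoff where agreement deteriorates. Score every gene with at least two coding-strand guides above it, and report any others as insufficiently covered.

Fourth, average the responses for each gene. Subtract the null mean and divide by the null standard deviation to obtain Z. Compare that gene's guides with the null guides by a Mann-Whitney test, and correct for testing many genes.

Finally, read the signs. A negative score suggests that repression sensitizes cells to peroxide, and a positive one suggests protection. Confirm the leading hits in individual strains by counting colonies before and after exposure, remembering that repression can also silence downstream genes in an operon.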